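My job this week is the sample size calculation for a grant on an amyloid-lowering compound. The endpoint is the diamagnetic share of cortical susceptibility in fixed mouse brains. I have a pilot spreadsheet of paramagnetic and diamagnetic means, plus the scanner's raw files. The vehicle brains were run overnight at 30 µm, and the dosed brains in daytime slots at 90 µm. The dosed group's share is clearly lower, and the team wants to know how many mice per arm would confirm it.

I can't use that difference as my effect size yet. Coarser voxels make DECOMPOSE-QSM report higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) in this kind of cortex. Taking a ratio won't rescue me, because both changes drive |DCS|/(|DCS|+PCS) down. An inactive compound could appear to clear amyloid and add iron, and an inflated effect would leave us with too few mice.

So I'll truncate the vehicle k-space to 90 µm over the original field of view. Both arms then go through unwrapping, background removal, per-echo inversion and decomposition, with the same echoes and physical kernel sizes. Simply averaging the old maps wouldn't reproduce the bias. I'll recompute the fraction in matching cortex without vessels or artifacts. There is no established correction I could borrow instead.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² mice per arm, using the matched values. If little difference remains, I'll say so and plan around the smallest worthwhile effect. The grant will specify one resolution for everyone.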